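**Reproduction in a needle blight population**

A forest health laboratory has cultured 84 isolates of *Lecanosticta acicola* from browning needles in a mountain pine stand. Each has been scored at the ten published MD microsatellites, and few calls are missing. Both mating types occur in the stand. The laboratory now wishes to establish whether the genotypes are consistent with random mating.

The marker list contains two pairs that share DNA. In the reference assembly, MD1 encloses MD11, and MD6 shares 66 nucleotides with MD10. The laboratory has thus measured no more than eight independent loci.

Each pair is inherited as a unit, whereas the permutation test for the standardized index of association, r̄d, treats its members as free to reassort. Among L equally variable markers, m fully redundant pairs add approximately m/[L(L−1)/2], here 2/45 or about 0.04. This can make a sexual population appear clonal, and clone correction does not remove it.

Retain one of MD1 and MD11, one of MD6 and MD10, and the remaining six, favouring reliable scoring. Reassign multilocus genotypes, confirm that their accumulation curve reaches a plateau, and clone-correct. Run `ia` in poppr with 999 permutations, reporting the corrected result as primary and the uncorrected result beside it. Exchanging the retained markers for their partners should preserve the conclusion.

The overlaps rest on one assembly, and the inflation is calculated rather than measured. A ten-marker run will show how much they matter in this stand.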